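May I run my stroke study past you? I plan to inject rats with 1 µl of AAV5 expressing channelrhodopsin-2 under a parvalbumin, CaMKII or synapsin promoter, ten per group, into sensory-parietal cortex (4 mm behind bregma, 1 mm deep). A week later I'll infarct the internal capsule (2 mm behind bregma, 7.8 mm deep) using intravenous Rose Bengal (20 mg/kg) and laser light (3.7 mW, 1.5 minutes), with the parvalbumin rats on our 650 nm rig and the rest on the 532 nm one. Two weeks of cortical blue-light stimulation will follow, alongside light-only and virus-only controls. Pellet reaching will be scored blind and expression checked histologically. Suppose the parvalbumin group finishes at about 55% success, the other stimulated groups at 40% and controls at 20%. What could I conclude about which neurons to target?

Rose Bengal clots vessels only when it absorbs light, and it absorbs green strongly, peaking near 550 nm, but hardly any at 650 nm. So your parvalbumin rats will probably have little or no infarct. Could the vectors also alter lesion size? I doubt it, since a microlitre in cortex sits roughly 7 mm from the target. The laser is the real difference, and that 55% could simply be nearly unlesioned rats reaching normally.

You therefore couldn't conclude that parvalbumin neurons are the better target. The 40% versus 20% still supports CaMKII or synapsin stimulation, provided those controls were lesioned at 532 nm. I'd use that rig for everyone and confirm comparable deficits and infarcts.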